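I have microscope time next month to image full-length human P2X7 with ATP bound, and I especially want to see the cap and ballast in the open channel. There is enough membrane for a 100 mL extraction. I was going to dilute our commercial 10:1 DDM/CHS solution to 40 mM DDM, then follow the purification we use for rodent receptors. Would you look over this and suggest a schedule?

Replace the premix, since that change matters more than any scheduling detail. It would give you only about 3 to 4 mM CHS. Rodent recipes use 8 mM, and human P2X7 wants about 17 mM. If you undersupply it, you may get a handsome ectodomain and pore with little visible beneath them.

The day before, weigh out 2.04 g DDM and 1.03 g CHS Tris salt and sonicate them into a stock. In your final 100 mL, these give 40 mM and 17 mM.

On prep day, solubilize for 90 minutes and clarify for an hour at 186,000 × g, all at 4 °C. Drop to 1 mM DDM with 0.2 mM CHS for affinity purification, then to 0.5 mM DDM for size exclusion.

Ahead of your session, screen a grid and see what proportion of particles fall into 3D classes with cytoplasmic density. Do this because 17 mM is a working value whose lower limit is unknown. Don't worry if you see no bound CHS, as it has not been observed in the ATP-bound state.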